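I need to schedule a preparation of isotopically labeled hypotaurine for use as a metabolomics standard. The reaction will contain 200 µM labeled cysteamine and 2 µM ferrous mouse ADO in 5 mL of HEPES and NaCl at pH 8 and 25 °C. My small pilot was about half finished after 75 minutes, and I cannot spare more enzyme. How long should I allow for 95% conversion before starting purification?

Allow about an hour, provided you first bring the medium to 55% glycerol. Simply scaling up your pilot would take five to six hours, giving the labeled thiol longer to oxidize in air.

Your substrate is far below KM, so its half-life is 0.693/((kcat/KM)[E]). Concentrated glycerol lifts kcat/KM about sevenfold, to roughly 500 M⁻¹s⁻¹, probably by encouraging bidentate cysteamine binding at the iron. With 2 µM ferrous enzyme, that predicts a half-life near 12 minutes. Reaching 95% takes 4.3 half-lives, or about 50 minutes.

Combine 3.44 mL of 80% glycerol by volume, 200 µL of 0.5 M HEPES at pH 8 and 250 µL of 1 M NaCl. Add water, reserving space within the 5 mL for enzyme and substrate. Mix well, equilibrate with air, add ADO and start with fresh cysteamine. Aerate gently throughout, since oxygen enters this mixture slowly. A small dose of glycerol will barely help, and sucrose, PEG-200 or albumin will slow the reaction.

This forecast has little independent confirmation, so follow hypotaurine in an unlabeled pilot first. Dilute mass spectrometry samples and match the calibrants for glycerol, which alters ionization. Check also that your purification tolerates it.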